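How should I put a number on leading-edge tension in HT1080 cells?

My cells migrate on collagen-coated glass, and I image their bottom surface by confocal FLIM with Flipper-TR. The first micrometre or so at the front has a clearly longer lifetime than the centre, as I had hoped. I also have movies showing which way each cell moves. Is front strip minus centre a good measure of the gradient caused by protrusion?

**Best answer:** On glass, the outer 1–2 µm reads high even at edges that are retracting, probably because it includes unadhered membrane, which reads about 0.25 ns higher. Your strip could therefore double or mimic the roughly 0.2 ns protrusion gradient. Plot lifetime against distance from the edge, and see where the pooled rear profile flattens, typically around 2–3 µm. Fit a line to each front from there to 10–12 µm and report its slope. That window isn't benchmarked, so confirm that the rear is flat across it.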